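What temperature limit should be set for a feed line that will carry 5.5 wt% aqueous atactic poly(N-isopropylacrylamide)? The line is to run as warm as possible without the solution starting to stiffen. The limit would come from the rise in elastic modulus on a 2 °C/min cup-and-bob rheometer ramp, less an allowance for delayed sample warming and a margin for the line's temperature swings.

The telling detail is the 2 °C/min ramp. At 1–2 °C/min, this solution and fixture record the rise at a lower temperature than on slow ramps, so the warming allowance makes an already low limit lower. Measure at 0.2 °C/min instead. Labs do not all see the same shift, so run both rates in duplicate on fresh portions. If they disagree beyond scatter in either direction, slow down until the onset is stable. Set the limit at that stable onset, subtracting only the margin for temperature swings.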